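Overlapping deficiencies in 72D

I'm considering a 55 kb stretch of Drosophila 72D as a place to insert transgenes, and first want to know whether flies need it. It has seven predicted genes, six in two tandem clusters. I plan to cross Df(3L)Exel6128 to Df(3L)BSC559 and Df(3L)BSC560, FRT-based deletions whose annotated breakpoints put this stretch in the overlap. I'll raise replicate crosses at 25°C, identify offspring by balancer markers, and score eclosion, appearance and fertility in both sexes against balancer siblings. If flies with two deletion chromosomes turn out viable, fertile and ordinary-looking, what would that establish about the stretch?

A fly carrying two overlapping deficiencies has no copy of the DNA they both remove, but keeps one copy of the flanking DNA missing from only one chromosome. Because these deletions were made by recombination between mapped FRT-bearing insertions, their ends are generally known at the sequence level, so the annotated overlap is a sound guide. Crossing different deletions also leaves unrelated recessive mutations heterozygous, and the balancer siblings give you an expected frequency under the same rearing conditions.

The tandem clusters might suggest that redundancy could hide a requirement. That would matter if you knocked out one gene at a time, but here all the copies within the stretch go together. Related genes elsewhere might compensate, but the flies would still be managing without this DNA. Likewise, heterozygous mothers could supply products to the embryo, but if the deletion-bearing daughters produce viable offspring, an essential maternal contribution is ruled out too.

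So if both combinations eclose at about the expected frequency, look normal and are fertile in both sexes, you will have established that the stretch is dispensable for viability, fertility and gross morphology under laboratory conditions at 25°C. That covers all seven predicted genes, singly and together, and any regulatory elements within the overlap. Agreement between the two crosses strengthens the conclusion, and a PCR for an internal sequence is an easy way to confirm the genotype.

It would not mean that the genes have no function, since they could matter under stress or have effects on lifespan, behaviour or competitive fitness that you haven't scored. How well a transgene is expressed there is something you will learn from the insertions themselves. For the question you are asking now, the answer would be that flies do not need this stretch, and it is a reasonable place to insert transgenes.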